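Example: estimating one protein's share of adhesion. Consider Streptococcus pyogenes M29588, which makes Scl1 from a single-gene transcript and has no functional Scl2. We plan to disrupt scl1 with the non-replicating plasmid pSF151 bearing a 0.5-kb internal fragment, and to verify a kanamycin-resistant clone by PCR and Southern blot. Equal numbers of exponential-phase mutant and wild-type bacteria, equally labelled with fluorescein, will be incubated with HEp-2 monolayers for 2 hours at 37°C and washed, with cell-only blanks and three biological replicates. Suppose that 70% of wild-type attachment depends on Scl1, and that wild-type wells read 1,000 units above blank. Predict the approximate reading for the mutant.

Let's start with what the insertion does. A single crossover within an internal fragment splits scl1 into two incomplete copies. Could the upstream copy still make an adhesin? It may produce an amino-terminal piece, but that piece lacks the carboxy-terminal wall anchor, so we expect it to be released and to contribute little to attachment. Since the transcript carries only one gene, we have no downstream partner to silence, and there is no functional Scl2 to compensate.

We should also ask whether the plasmid could loop out, because integration leaves duplicated sequence. Revertants would have to make up about a tenth of the inoculum to add even 70 units. Starting from a verified clone maintained on kanamycin, we expect far fewer than that, and two hours without selection gives them little chance to accumulate.

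With equal numbers and equal labelling, fluorescence above blank should track the bacteria retained. Removing the 70% that depends on Scl1 leaves 0.30 × 1,000, so we predict that the mutant will read about 300 units above blank, with the remaining attachment coming from other adhesins.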